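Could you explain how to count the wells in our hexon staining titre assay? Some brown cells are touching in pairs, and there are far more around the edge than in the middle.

Count touching brown cells as two if you can distinguish two cell bodies. If pairs are common in an otherwise sparse well, they probably reflect division after infection, so score each pair once and apply that rule throughout.

The crowded edge usually reflects uneven seeding, swirling or drying. Check your uninfected well, since a brown rim there means artefact. If the staining is real, count the whole well, or at least ten fields spread evenly over its area, at a dilution giving roughly 5 to 50 positives per field.

Titre in IFU/ml is mean positives per field times fields per well, divided by both inoculum volume in ml and dilution (such as 0.00001). If the central monolayer has lifted, repeat on coated plates with gentler washes.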